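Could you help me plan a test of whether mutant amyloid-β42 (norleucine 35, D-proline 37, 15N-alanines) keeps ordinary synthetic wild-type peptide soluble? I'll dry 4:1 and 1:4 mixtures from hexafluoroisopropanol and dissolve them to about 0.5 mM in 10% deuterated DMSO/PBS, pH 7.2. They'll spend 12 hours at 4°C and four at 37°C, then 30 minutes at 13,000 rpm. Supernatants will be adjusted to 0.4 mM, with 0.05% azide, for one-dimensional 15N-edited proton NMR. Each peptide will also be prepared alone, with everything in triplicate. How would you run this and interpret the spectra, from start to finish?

I'll follow the wild type, since its solubility is the question. After drying and redissolving, it can remain monomeric, form oligomers, stick to the tube or aggregate and pellet. At these concentrations I expect substantial loss when it is alone. Adjusting supernatants to 0.4 mM then conceals how much was lost, and badly depleted samples would need concentrating, which could cause further aggregation.

Next, whatever remains enters the magnet. Could the spectrum come entirely from mutant? With 15N editing, it essentially must. The experiment selects protons attached to 15N, here the mutant's four alanine amides. Wild type has only about 0.37% natural abundance, so even in fourfold excess it gives roughly 1.5% of the mutant's signal per site. A strong mixture spectrum could therefore appear whether the wild type stayed dissolved or precipitated completely, and wild type alone will look blank either way. Mutant shifts or broadening could suggest interaction, but not rescue.

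I also need to distinguish staying in the supernatant from staying monomeric, because oligomers and small protofibrils can survive this spin while being too large for sharp NMR signals.

So the planned spectra cannot answer the question, and I would add a wild-type measurement. I'd keep your incubations, include wild-type-only controls matching its concentration in each mixture (about 0.1 and 0.4 mM), and sample before incubation and after spinning, before any adjustment. I'd disaggregate the starting samples, supernatants and pellets and quantify each peptide by calibrated LC-MS, where they differ by about 26 Da, counting oxidized wild type too. For NMR, I'd use 15N wild type with unlabelled mutant, an internal standard and no concentration adjustment. Greater wild-type recovery in the supernatant than in its matched control shows protection. Retained sharp wild-type signals indicate monomers or small species, while high recovery with weak signals points to larger soluble assemblies, which size exclusion can check.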